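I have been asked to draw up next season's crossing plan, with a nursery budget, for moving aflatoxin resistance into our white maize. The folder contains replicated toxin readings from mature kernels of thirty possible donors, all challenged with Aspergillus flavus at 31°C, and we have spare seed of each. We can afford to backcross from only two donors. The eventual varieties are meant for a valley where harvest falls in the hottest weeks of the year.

Years of crossing will rest on those two donors, so I need to know whether this folder can identify them. I don't think it can. Although 31°C suits the fungus, it need not be the hardest test for the kernel. At 35°C a resistant donor may lose its whole advantage while the fungus remains productive. The evidence is too narrow to say how often that happens, so I must check our own material.

First, I will shortlist the best donors and add resistant and susceptible checks. I will test intact, viable kernels concurrently at 31°C and 35°C, revising the latter against the valley's field and storage records. This is the expense I must protect.

Each flask gets 10 g of kernels at 25% moisture, a gas-permeable stopper, the same regional isolate and five days of incubation. I need at least three replicates in each of two runs. I will count spores alongside toxin, since one cannot stand in for the other.

The checks must separate at 31°C. If they meet at 35°C, I will keep the data, because that may be real. I will also put killed kernels at both temperatures. Toxin rising only in living kernels suggests failing resistance, whereas little toxin even in dead ones suggests a suppressed fungus. Autoclaving can harm wax and cuticle, so I cannot credit differences solely to the embryo.

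Next I will fit log values to donor, temperature and their interaction, compare donors within each temperature, and favour those whose highest toxin mean is smallest. Finalists get a separate test with a shallow cut over the embryo, since damage can also erase resistance.

Only then will I name two donors, and I will still budget for field trials of preharvest resistance. If none withstands the heat, the money should go towards finding new germplasm.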